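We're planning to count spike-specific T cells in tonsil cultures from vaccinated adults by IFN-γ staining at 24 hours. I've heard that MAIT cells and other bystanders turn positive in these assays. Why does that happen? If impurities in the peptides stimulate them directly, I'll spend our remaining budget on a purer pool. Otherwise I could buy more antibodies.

The cause is partly understood. In blood cells, the response requires peptide recognition through classical MHC and IFN-γ receptor signalling, though that doesn't identify every link. Purer peptides would still be recognised, and DMSO subtraction would still miss the resulting signal. Tonsil MAIT cells respond too, so buy the antibodies.

In a few responders, compare DMSO-subtracted CD4 and CD8 frequencies before and after removing TCRγδ+ cells and Vα7.2+ CD161-high cells. If they match, carry on as planned. If the gap matters, keep those exclusions or try an eight-hour culture.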